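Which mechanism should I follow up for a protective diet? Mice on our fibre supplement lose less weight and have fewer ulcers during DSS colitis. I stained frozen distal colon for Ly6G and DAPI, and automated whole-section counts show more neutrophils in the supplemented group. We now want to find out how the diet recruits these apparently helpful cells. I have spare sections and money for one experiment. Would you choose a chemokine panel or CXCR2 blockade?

Recount before paying for either. Absorptive colonocytes in the distal mouse colon express Ly6G strongly, even in health, although proximal epithelium shows little or none. A diet that prevents ulcers leaves more of these cells in place, so your extra "neutrophils" could be surviving epithelium. Subtracting healthy control counts will not help, because colitis can expand or destroy that population.

Take spare sections from a matched distance from the anus and stain for neutrophil elastase, EpCAM and DAPI. Have the software assign epithelium first, then count elastase-positive, EpCAM-negative cells. Inspect a subset for ring-shaped or lobed nuclei, and score crypt abscesses and intraepithelial neutrophils by eye. Divide each mouse's total by the length of muscularis mucosae examined, since unequal oedema would distort counts per area. Healthy distal colon should come out near zero.

The size of this error in images has not been measured, so look at your original detections for rows of cells lining the surface or crypts. Pursue recruitment only if the difference between diets survives the recount.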